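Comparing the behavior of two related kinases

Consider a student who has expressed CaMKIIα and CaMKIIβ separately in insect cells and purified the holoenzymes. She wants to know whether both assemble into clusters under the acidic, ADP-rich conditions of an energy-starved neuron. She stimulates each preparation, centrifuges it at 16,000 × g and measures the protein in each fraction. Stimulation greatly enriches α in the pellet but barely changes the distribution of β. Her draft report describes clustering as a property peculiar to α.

The negative result comes from pure β, spun at a force suited to α. Induced β clusters largely remain in the supernatant at 16,000 × g, where they are counted as free enzyme. The longer linkers of β may make its clusters smaller or more open, and therefore slower to sediment. Successful pelleting of α says nothing about their recovery.

The remedy is to collect at 100,000 × g. This brings down some free holoenzyme, but a control can measure that background, whereas no calculation can restore uncollected clusters.

1. Centrifuge each stock at 100,000 × g for 45 min at 4 °C and keep the supernatant. Gentler clearing could leave aggregates that would appear in the assay pellet.
2. Combine 0.5 µM kinase, 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2 in low-salt buffer at pH 6.4. Leave for 5 min at room temperature. Keep the isoforms separate, because α can carry β into the pellet.
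3. Prepare non-induced samples at pH 7.4 with EGTA, leaving out calcium, calmodulin and ADP.
4. Centrifuge equal volumes at 100,000 × g for 30 min at 4 °C. Run duplicates at 16,000 × g, with α as the positive control.
5. Measure kinase in the pellet (P) and supernatant (S). Report P/(P + S) with and without induction, and the ratio of the two.
6. Confirm that the non-induced samples leave room for an increase. If most of their protein sediments, examine the stock and try a shorter run.

An increase at both forces indicates large clusters, while one confined to the higher force suggests smaller or less dense ones. The student should expect the second pattern for β, with a weaker response than α even then.

Size and density are only inferred from pelleting, and 100,000 × g is a workable setting that has not been optimized. Any other protein needs its own comparison of forces.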